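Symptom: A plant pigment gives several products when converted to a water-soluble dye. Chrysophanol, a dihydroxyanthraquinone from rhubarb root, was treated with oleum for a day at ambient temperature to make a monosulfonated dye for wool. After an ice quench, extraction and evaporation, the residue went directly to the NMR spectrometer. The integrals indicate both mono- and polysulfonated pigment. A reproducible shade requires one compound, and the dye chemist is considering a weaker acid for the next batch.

Possible cause: The residue may not have reached its final composition. Sulfonation of hydroxyl-rich rings can run backward once excess sulfur trioxide is gone. With the close relative emodin, about three hours in acetonitrile/hexane at room temperature removes all di- and trisulfonated material and leaves one monosulfonic acid. An early spectrum can therefore condemn a perfectly usable reaction.

Action: Before changing the acid, stir the complete residue in acetonitrile/hexane without heating. Skip neutralization and exhaustive drying, which could slow the conversion. Record spectra now and after one and three hours, with an internal standard, and examine both liquid layers and any precipitate. Divide a resolved integral for each species by its proton count, then divide by the sum of those values to get its mole fraction. Purify when the polysulfonated signals have vanished and the monosulfonic acid has grown. Stop sooner if free chrysophanol begins to build up.

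Limit: This behavior is established only for emodin, and chrysophanol has one fewer hydroxyl group. Directing effects cannot predict the endpoint, so let the spectra decide. If the ratio stays constant, separate the mixture or try milder sulfonation.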